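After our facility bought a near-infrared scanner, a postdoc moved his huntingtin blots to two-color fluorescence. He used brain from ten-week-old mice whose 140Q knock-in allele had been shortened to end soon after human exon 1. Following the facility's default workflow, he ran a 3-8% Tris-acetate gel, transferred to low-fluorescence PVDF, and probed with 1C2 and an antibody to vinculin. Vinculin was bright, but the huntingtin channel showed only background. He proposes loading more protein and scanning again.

Change the primary antibody to mEM48 and the membrane to nitrocellulose. A scanner can only report antibody bound to retained protein. At knock-in levels, 1C2 may overlook exon 1 huntingtin even with 140 glutamines, and the fragment can be lost from PVDF. Bright vinculin excludes neither failure.

Begin at a 1:50 dilution and titrate. Use unfractionated, sonicated lysate, then transfer and scan everything up to the wells, because mEM48 recognizes aggregated as well as soluble material.

His gel also changes where he should look. Tris-acetate can place this fragment near 100 kDa, whereas Tris-glycine gradients put it near 50 kDa, even for alleles encoding hundreds more residues. He should mark its position with a lightly loaded lane of exon 1 transgenic brain of matching repeat length. A wild-type lane will expose any mouse IgG picked up by the secondary antibody.

Experience varies among laboratories, and the evidence on membranes is thin. Have him run replicate strips under the old and new conditions before the facility changes its default.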